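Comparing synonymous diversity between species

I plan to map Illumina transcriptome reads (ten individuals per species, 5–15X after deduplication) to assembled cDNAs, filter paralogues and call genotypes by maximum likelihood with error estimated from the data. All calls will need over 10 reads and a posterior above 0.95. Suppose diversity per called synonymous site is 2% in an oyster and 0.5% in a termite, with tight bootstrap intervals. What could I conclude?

I start with what happens to a transcript between collection and freezing. An oyster held out of water or a termite taken from its nest changes its expression, and some RNA decays. That alters which genes I can read, but the surviving molecules still carry the animal's alleles, and I am dividing by called sites.

Could low depth hide heterozygotes in the termite? At 5X it could, but every call needs at least 11 reads. With balanced expression, the chance that all 11 come from one allele is about 0.1%. A lone minority read may be ambiguous, but the posterior threshold should discard many such calls. To turn 2% into 0.5%, I would have to lose three quarters of the heterozygotes in just one species. Shallow coverage mainly costs me sites.

The cell may also transcribe one allele more than the other, making a heterozygote look homozygous. That would have to be extreme across most termite genes, which is implausible. Divergent alleles can map poorly too, but that should affect the oyster more and narrow the gap.

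I would conclude that the sampled oysters have about four times the termites' synonymous diversity in well-expressed genes, and that the difference is biological. Provided the individuals represent each species broadly, including separate termite colonies, this extends to the species. It is consistent with a larger long-term effective population size in the oyster, although diversity also depends on mutation rate, so it does not establish a fourfold difference in population size.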